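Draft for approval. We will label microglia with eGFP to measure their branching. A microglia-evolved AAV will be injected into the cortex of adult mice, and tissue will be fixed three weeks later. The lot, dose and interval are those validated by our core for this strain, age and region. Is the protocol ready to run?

Comments. A special vehicle and a long wait can be wasteful when they are chosen on reputation, in a setting where something simpler works. In serum-cultured neonatal mouse microglia, single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can give low, even expression in two days without detectable inflammatory marker induction. Reports are mixed, so culture users should test it first.

Your cells, though, are in the adult brain, which that finding does not cover, and your method is validated for precisely that setting. Go ahead as written.

1. Inject the specialised vector at the core's dose.
2. Wait the planned three weeks.
3. Fix, section and measure branching.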